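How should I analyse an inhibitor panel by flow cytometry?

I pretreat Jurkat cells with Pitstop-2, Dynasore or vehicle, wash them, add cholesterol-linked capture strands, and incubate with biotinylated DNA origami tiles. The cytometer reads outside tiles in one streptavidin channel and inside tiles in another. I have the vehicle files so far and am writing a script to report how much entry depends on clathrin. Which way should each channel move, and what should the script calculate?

Best answer: Plan for both histograms to move left. You might expect excluded tiles to brighten the outside channel, but pretreatment can also reduce attachment, even through cholesterol. Tiles keep arriving from the medium, so outside and inside have no fixed sum. A script that converts the inside decrease straight into clathrin dependence would count missing attachment as blocked entry.

1. Run a dose series for each drug, reading viability and outside staining. Pitstop-2 can stress cells and disturb binding at only about twice a working dose.

2. Give all tubes the same buffer and sequence of additions. In spare tubes, hybridise a fluorescent complement to the capture strands to see whether pretreatment changed their loading.

3. Fix, saturate outside biotin with the first streptavidin, permeabilise, and add the second. A tube left unpermeabilised should be nearly negative for the second colour.

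4. Gate single cells and subtract the signal of stained cells without tiles. Compute S = drug outside / vehicle outside and I = drug inside / vehicle inside. Never compare raw values across dyes.

5. Report the two together. I far below S suggests an entry defect on top of lost attachment. Similar values mean attachment could account for the decrease.

6. Use I/S only for orientation, since doubling binding need not double uptake. Dilute the capture strands on vehicle cells and plot inside against outside. Look for drug samples lying below this curve, because they take in less at the same surface level.

7. Before naming clathrin, repeat with another attachment chemistry and with unanchored tiles, and measure binding at 4 °C, where entry is largely stopped.

The expectation rests on limited evidence from nanospheres on endothelial cells, and some of these controls are reasoned rather than validated. Your outside channel will show whether, and how far, binding falls in Jurkat cells.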